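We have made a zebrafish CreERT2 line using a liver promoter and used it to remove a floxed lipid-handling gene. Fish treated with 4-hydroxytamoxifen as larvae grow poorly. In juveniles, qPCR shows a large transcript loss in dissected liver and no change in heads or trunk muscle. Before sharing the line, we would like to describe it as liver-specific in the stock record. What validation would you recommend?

Bulk qPCR averages over every cell in a sample, so deletion in a small structure can disappear. If that structure supplies a fraction f of the transcript, complete loss adds −log2(1 − f) cycles. For 5% of a head's transcript, that is about 0.07 cycles, well within ordinary noise.

In mice, for instance, Ucp1-CreERT2 can label a few choroid plexus cells while target mRNA stays normal in hypothalamus, striatum and peripheral organs other than brown fat. That evidence is limited, though the site deserves mention when describing that line. Yours needs its own survey.

Before picking more tissues, cross it to a broadly expressed fluorescent Cre reporter. Match larval stage, drug exposure and water temperature, and include untreated carriers and Cre-negative siblings. Image whole fish, then section them, including the brain ventricles. Test each labeled structure for your own deletion by separate PCR or an exon-specific in situ probe, since reporters may recombine more readily. If an additional site could affect growth, confirm with an independent liver driver.

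In the stock record, state what you examined and name every exception.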